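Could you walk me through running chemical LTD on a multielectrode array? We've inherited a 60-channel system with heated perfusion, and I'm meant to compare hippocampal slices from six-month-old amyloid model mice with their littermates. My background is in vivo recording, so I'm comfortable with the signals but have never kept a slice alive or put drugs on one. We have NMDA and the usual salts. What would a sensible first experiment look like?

Start with 20 µM NMDA for three minutes on spare wild-type slices, recording in CA1. Get stable baselines and reproducible depression before using your cohort.

- Make ACSF containing (in mM) 124 NaCl, 3 KCl, 1.25 NaH2PO4, 26 NaHCO3, 10 glucose, 2 CaCl2, 1.3 MgSO4 and optionally 1 sodium ascorbate, bubbled continuously with carbogen.
- Cut 350 µm slices in ice-cold sucrose solution. Recover in ACSF for 30 minutes at 32 °C, then at least an hour at room temperature.
- Anchor CA1 over the electrodes and perfuse at 3 mL/min and 30 to 32 °C.
- Stimulate the Schaffer collaterals with biphasic pulses every 30 seconds. Run an input-output curve, then record stratum radiatum responses at 40 to 50% of maximum until stable for 20 minutes.
- Apply NMDA, switch straight to 100 µM of the antagonist APV for five minutes, then wash for an hour. Time the tubing delays with dye beforehand, since early APV can block induction.

APV is worth buying because washout alone can leave some adult neurons irreversibly depolarized, which could pass for LTD in a field recording. How much this matters on an array is uncertain, so pilot with and without it.

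Responses should nearly vanish, then recover to perhaps 60 to 80% of baseline slope. If they recover fully, check APV timing, then try 30 µM or five minutes, since adult slices can be resistant. Permanent loss of both response and fibre volley suggests damage, so check oxygenation and reduce exposure. Include slices given only APV to measure rundown.

For the comparison, work blind, interleave genotypes and average the final ten minutes per mouse, with six to eight mice per group as a starting point.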